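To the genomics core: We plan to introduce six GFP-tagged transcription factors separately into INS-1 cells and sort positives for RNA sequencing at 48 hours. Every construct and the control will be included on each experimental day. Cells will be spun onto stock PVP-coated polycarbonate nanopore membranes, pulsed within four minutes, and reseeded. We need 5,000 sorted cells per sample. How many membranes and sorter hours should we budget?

Reply: Confounding by batch would normally be our first concern, but running all constructs every day takes care of it.

Your budget rests on an earlier step, in which a short squeeze is expected to produce a working seal. Being held against a material is different from bonding to it, and when contact is poor, each later stage inherits a tiny yield. In your workflow, cells sitting loosely on the pores would mostly miss the plasmid. Any estimate based on ordinary transfection rates would be much too optimistic, and you could use up the sorter booking without filling a tube.

That is what we expect with your stock. Freshly centrifuged INS-1 cells take up very little plasmid through polyvinylpyrrolidone (PVP)-coated membranes, and bare or fibronectin-treated ones are no solution. An alumina surface raises delivery dramatically. The probable explanation is that cells adhere and seal more promptly, which the spin alone cannot ensure.

Have membranes coated with about 12 nm of alumina by atomic layer deposition at 90 °C, then do a small run with your real four-minute timing. Measure labelled plasmid immediately, and both the GFP-positive fraction and the absolute cell count at 48 hours, since good delivery can also cost cells. Divide 5,000 by the positives recovered per coated membrane, allow for sorting losses, and we can schedule from that figure.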